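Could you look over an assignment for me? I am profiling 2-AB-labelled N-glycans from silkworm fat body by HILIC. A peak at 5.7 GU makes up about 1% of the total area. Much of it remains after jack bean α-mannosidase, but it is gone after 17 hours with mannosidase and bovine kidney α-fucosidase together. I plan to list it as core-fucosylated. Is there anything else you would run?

Hold that label. Kidney fucosidase can carry up to about 0.2% β-N-acetylglucosaminidase, probably enough overnight to remove a protective GlcNAc and let mannosidase consume a fucose-free glycan.

Digest a fresh aliquot with glucosaminidase alone, beside an untreated control. A move to about 5.2 GU indicates terminal GlcNAc. Then measure the original peak's mass, because both sugars could be present: fucose adds 146.06 Da and GlcNAc adds 203.08 Da. Report fucosylation only if the composition includes it.

Contamination remains an inference until you test your lot on a fucose-free, GlcNAc-terminated standard under identical conditions.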